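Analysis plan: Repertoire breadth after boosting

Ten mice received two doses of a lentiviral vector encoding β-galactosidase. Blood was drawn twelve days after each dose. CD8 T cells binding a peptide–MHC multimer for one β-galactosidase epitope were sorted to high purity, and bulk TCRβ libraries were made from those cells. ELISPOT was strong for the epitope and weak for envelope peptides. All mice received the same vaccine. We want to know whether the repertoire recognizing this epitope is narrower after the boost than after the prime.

The natural first move is to compare diversity between the two bleeds within each mouse, and that is the right analysis here.

Such a comparison misleads when libraries come from unsorted blood. There, the vector preparation alone can reduce diversity about as much as the vaccine, whatever ELISPOT shows, and attribution needs sequenced empty-vector controls. Our libraries come from cells selected for binding the epitope. Unrelated expansions were excluded before sequencing, so this question needs no empty-vector arm.

1. We will review the sort records and note the cell yield and purity of each sample. Exclusion thresholds will be fixed before diversity is examined.

2. We will retain productive rearrangements, define clonotypes identically throughout, and downsample to a common depth. Because small sorts limit the number of detectable clones, we will check that diversity does not simply follow cell yield.

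3. We will convert clonotype frequencies p into D = exp(−Σ p ln p) and calculate log10(D_boost/D_prime) for every mouse.

4. We will plot all ten values and report their mean with a 95% confidence interval. An interval wholly below zero will indicate narrowing, and one wholly above zero will indicate broadening. An interval spanning zero will leave the direction unresolved.

5. As secondary descriptions, we will follow each mouse's leading clonotypes between bleeds and summarize V and J usage. We expect few sequences to be shared among mice, since even inbred animals recruit largely individual repertoires.

We will report the outcome directly as the change in the circulating repertoire that binds this epitope between prime and boost. The conclusion will not extend to other β-galactosidase epitopes or to blood T cells as a whole.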